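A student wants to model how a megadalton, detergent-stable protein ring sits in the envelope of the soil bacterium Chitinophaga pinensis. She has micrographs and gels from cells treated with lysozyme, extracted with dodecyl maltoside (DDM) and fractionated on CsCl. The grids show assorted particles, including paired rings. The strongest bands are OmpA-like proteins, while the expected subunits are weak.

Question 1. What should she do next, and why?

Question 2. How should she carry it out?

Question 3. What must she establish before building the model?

Answer 1. She should purify again, using detergent first, then digesting the resuspended high-speed pellet with lysozyme and EDTA and pelleting once more. Lysozyme has limited access to the wall of intact cells. Surviving peptidoglycan probably links OmpA-like proteins into particles that escape clarification and accompany the ring through the gradient, so she might model the wrong object. Exposed, concentrated wall should be easier to digest.

Answer 2. She lyses washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM with nuclease and protease inhibitors. She clarifies the lysate (10,000 × g, 25 minutes, 4 °C) and ultracentrifuges the supernatant (about 140,000 × g, 40 minutes, 12 °C).

For the decisive step, she resuspends the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, she repeats the ultracentrifugation, leaving released proteins in the supernatant.

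She takes up this pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, adds CsCl to 30% (w/v), and spins at about 215,000 × g for 17 hours in a small swinging-bucket rotor. To remove CsCl, she dilutes each fraction in buffer with 500 mM NaCl and 0.5% DDM, pellets it and resuspends it.

Answer 3. She must locate the ring by SDS-PAGE and negative staining and confirm by mass spectrometry that its subunits dominate. Ideally, a subunit deletion should abolish the particles. If pairs separate in 0.3% lauryldimethylamine oxide, their stacking may be artificial. Her model should also allow for lost inner-membrane partners. Finally, she should test both digestion orders on a divided sample, since the advantage is known only qualitatively in one species and residual wall was inferred.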